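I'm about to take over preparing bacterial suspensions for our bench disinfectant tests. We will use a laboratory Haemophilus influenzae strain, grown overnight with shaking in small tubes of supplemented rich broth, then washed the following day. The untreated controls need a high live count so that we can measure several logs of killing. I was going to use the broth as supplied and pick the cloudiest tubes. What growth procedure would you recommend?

Choose your broth's starting pH by the number of colonies you get at harvest, and make pH 9.0 one of the candidates. Cloudiness includes dead bacteria, so it cannot tell you which tube will make a good control.

Broth as supplied is about neutral. For strain Rd KW20 shaken in supplemented brain-heart infusion, moving the start from pH 7.5 to 9.0 roughly quadruples the live count at 18 hours, probably by neutralizing the acid the cells release. Moving it into the acidic range reduces the count. Other strains and broths may benefit from extra base too.

First, look up your strain and recipe. Omit any ornithine supplement if the strain carries potE-speF. Wild-type Rd KW20 given 50 mM ornithine has no detectable viable count by the next day, and neither starting pH prevents that.

Next, make the alkaline medium. One route is to adjust autoclaved, cooled brain-heart infusion to pH 9.0 using 1 M NaOH, followed by sterile filtration. Supplement it with 10 µg/ml hemin and 2 µg/ml NAD only when you are ready to inoculate, because NAD deteriorates in base.

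Then seed 5 ml with log-phase culture at 1:25, incubate at 37 °C and 250 rpm for 18 hours, and count by dilution plating.

For Rd KW20 grown this way, you can adopt pH 9.0 directly. If your strain, medium, inoculum, atmosphere or collection time differs, run equally inoculated tubes at pH 7.5 and 9.0 on three separate days. Take pH readings and plate counts in early stationary phase and again at collection.

Finally, confirm that the alkaline start does not distort the disinfectant test itself. If it does, or if it brings no gain, keep neutral broth and collect earlier should counts sag overnight. If the test is unaffected and harvest counts are reliably higher, make pH 9.0 your standard.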